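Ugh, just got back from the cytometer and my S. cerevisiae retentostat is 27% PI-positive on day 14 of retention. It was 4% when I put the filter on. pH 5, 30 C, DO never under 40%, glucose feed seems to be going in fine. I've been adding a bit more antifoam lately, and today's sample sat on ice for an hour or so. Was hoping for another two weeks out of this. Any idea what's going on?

My best bet is that much of this is real death from underfeeding. As biomass builds up, glucose per cell approaches the maintenance requirement, and the filter keeps every dead cell in the vessel. Some decline is therefore normal, but 27% by day 14 is on the high side. An hour on ice is unlikely to explain it, though antifoam droplets could be distorting the count.

Start with a fresh sample today, washed, briefly sonicated and stained immediately. Run a heat-killed control and a medium blank with antifoam and PI, and look at the cells under the microscope with methylene blue, watching for contaminants too. If the fresh count is much lower, fix the preparation or gating and carry on. Plate some as well, though colony counts usually give lower viability than PI.

If the death is real, weigh the feed bottle over several hours and calculate glucose uptake per gram of viable biomass. Aerobic maintenance is roughly 0.04 mmol/g/h. If you're near or below that, or the feed has been intermittent, restore steady delivery and replace any worn pump tubing. You can also raise the feed by 10 to 20%, at the cost of a slightly higher growth rate.

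If supply is comfortably above maintenance, suspect the antifoam, which can accumulate behind the filter, or a medium too lean for your current biomass. See whether the CO2 trace changed when you increased the dosing, and return to the smallest dose that works. The extra foam may itself be protein from lysing cells. Glucose or ethanol in the permeate would suggest another limitation, so check ammonium and make fresh feed with vitamins and trace elements matched to the biomass.

I wouldn't stop yet. Measure viability daily for three days, and if viable biomass holds steady, continue and express your rates per viable cell. If it keeps falling, take your main samples then, and next time ramp the feed down more gradually.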